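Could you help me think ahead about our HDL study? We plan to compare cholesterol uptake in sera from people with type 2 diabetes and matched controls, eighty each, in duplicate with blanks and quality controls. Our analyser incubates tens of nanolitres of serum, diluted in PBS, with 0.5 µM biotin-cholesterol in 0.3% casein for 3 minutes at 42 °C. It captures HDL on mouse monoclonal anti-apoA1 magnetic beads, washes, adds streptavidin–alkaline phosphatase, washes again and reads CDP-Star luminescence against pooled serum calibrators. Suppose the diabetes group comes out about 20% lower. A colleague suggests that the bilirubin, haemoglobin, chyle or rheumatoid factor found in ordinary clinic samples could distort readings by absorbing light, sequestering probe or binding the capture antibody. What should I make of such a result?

For any of these substances to create a 20% group difference, it must both affect the assay appreciably and be unevenly distributed between groups. If it affected a fifth of the diabetes samples and no controls, it would have to abolish their signal altogether.

Light absorption is the weakest candidate. Tens of nanolitres in a reaction of tens of microlitres or more means a dilution of roughly a thousandfold, and the beads are washed twice before light is generated. Bilirubin, haemoglobin and turbidity should be essentially gone by then.

Probe sequestration deserves more thought, because triglyceride-rich particles are more abundant in diabetes and meet the probe before washing. However, even 10 g/L of triglyceride becomes roughly 0.01 g/L after dilution, against 3 g/L of casein, which itself carries hydrophobic molecules and should buffer the available probe. Ordinary differences in lipaemia are therefore unlikely to divert a fifth of it, although grossly milky samples merit a flag.

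Rheumatoid factor can bind mouse IgG, but it is equally diluted, and high titres should be uncommon in both groups. Its usual trick of bridging two assay antibodies is unavailable because detection uses streptavidin. It would instead have to block a substantial share of the capture antibody in many diabetes samples, which is implausible.

The result should therefore be read as a real reduction of about 20% in HDL cholesterol uptake per volume of serum in this assay, with the proposed interferents an unlikely explanation. If matching did not include apoA1, measure it and report adjusted values too, to distinguish less HDL from poorer uptake by a given amount. Recording the usual haemolysis, icterus and lipaemia indices is sufficient precaution, and the design can go ahead.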